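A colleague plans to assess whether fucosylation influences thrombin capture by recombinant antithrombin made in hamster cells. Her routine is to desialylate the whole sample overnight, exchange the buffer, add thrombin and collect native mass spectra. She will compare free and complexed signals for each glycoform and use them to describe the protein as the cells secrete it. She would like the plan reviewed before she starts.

The plan needs a measurement made before desialylation. With human M1V alpha-1-antitrypsin and elastase, neuraminidase abolishes the monofucosylated form's advantage in complex signal while the fucose stays in place. Antithrombin may or may not behave that way, but digests alone cannot tell her.

She should prepare untreated, digested and enzyme-free incubated aliquots, exchange them into 200 mM ammonium acetate, and add the same substoichiometric thrombin dose. For peaks differing only by one fucose, she should calculate F, the fucosylated complex-to-free intensity ratio divided by the non-fucosylated one, and repeat independently.

This is not guaranteed to deliver an answer. It reveals whether preparation changes F only if the untreated peaks can be resolved. If they cannot, her report must be confined to desialylated antithrombin.

If all three aliquots agree, with scatter smaller than any effect she cares about, she can keep her routine for that protein, glycoform pair and protease. Otherwise, she should describe the secreted protein from the untreated aliquot.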